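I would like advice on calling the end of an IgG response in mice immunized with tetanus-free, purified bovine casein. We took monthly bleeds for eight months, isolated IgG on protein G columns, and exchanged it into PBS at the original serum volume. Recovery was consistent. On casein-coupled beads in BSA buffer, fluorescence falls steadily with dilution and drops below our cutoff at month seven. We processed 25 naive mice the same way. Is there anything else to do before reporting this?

Weak bead signals can be hidden when active complement accompanies the antibodies, probably because it obstructs the labelled secondary. This is a concern with fresh or promptly frozen serum, where heating at 56°C for 30 minutes can reveal missed positives. Results with that treatment are mixed across labs, so anyone testing whole serum should check heated against unheated aliquots.

Your samples are protein G purified IgG in PBS. Purification has removed the working complement system, and your assay buffer does not supply another. Go ahead with the ordinary analysis, without heating.

Set the cutoff at the mean plus three standard deviations of the 25 naive preparations, at the same dilution as your test samples. Use one dilution across all months, choosing the one that best separates weak positives from negatives. Confirm that beads without casein stay near background and that plate controls agree.

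If those checks pass, report that IgG was last detected at month six and was not detected from month seven under these conditions.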